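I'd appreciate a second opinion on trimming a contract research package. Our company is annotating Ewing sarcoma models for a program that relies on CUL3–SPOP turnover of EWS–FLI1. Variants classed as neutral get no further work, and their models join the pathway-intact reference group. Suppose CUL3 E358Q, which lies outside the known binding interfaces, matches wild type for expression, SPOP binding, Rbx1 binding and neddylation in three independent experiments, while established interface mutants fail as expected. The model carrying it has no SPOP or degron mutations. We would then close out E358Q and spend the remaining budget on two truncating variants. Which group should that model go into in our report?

The failing interface mutants show that these assays can detect broken binding, and three independent repeats make a chance match unlikely. I accept that E358Q is expressed, assembles and gets neddylated. But the reference group is defined by EWS-FLI1 turnover, and none of those measurements follows the substrate.

Could a ligase pass all four tests and still work poorly? CUL3 is a long scaffold that holds SPOP and its substrate at one end and Rbx1 with the ubiquitin-loaded E2 at the other. Residue 358 lies in the cullin repeats between them. A change there could alter the positioning or flexibility needed for ubiquitin transfer while leaving both ends able to bind. The controls fail at assembly, so they cannot show that the panel would catch this later defect.

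Glutamate to glutamine is a mild substitution, and it may well be harmless. Intact SPOP and degron sequences also remove two other routes to stabilization, though they say nothing about CUL3 activity. What tips the balance for me is that closing the variant is final. If this model has stabilized EWS-FLI1, it would distort the baseline against which both truncating variants are judged, and nobody would revisit it.

One small experiment should resolve this. I would express wild type or E358Q at matched, near-endogenous levels in the same CUL3-depleted Ewing line and compare EWS-FLI1 half-life, with empty vector showing that wild type really restores degradation. Comparing separate tumor models would confuse the variant with their genetic backgrounds.

I cannot say that a defect is likely, but I am confident that neutrality is unproven. Report the model as unclassified, with assembly intact and turnover untested, and move it into the pathway-intact group only if E358Q restores degradation as well as wild type does.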